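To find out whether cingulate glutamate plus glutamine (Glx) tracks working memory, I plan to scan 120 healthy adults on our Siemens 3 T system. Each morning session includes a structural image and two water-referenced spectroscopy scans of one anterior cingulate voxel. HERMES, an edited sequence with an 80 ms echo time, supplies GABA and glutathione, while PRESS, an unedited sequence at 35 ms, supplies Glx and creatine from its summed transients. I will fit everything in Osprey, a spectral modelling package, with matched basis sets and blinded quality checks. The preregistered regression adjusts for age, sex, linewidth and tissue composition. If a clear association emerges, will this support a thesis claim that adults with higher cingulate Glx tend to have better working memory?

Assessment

Each Glx value is a fitted amplitude from overlapping glutamate and glutamine resonances, scaled to water, so I first want to know which spectrum it comes from. At 80 ms, coupling and relaxation have reshaped and weakened those signals, and editing pulses complicate them further. But HERMES supplies only GABA and glutathione here. Glx comes from the separate 35 ms PRESS scan, where summing transients is ordinary averaging and the signal is strong. Glutamate and glutamine are hard to separate at 3 T, but the claim concerns their sum.

A short echo time does leave broad macromolecule signals beneath Glx, and poorer shimming makes them harder to distinguish. If restless participants had both broader lines and lower memory scores, fitting bias could mimic an association. Matched basis sets, baseline modelling, blinded quality checks and adjustment for linewidth address that route. The remaining error should mostly add scatter, which tends to weaken a correlation.

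The denominator could also carry the effect. Cerebrospinal fluid contributes water but almost no Glx, and grey matter contains more Glx than white, so anatomy could link the estimate to cognition. The structural image and adjustment for tissue composition and age deal with this, and I would expect residual differences in water relaxation to be small in healthy adults. Water referencing also means that variation in creatine cannot drive the result through a ratio.

With 120 people, the standard error of a correlation is about 0.09, giving roughly 80 per cent power for a true value of 0.25. A subtler relationship could be missed, but the question assumes a clear one, and preregistration limits picking it from several metabolites. The wording also claims only a tendency across people, without requiring causation or regional specificity.

Yes, I am fairly confident that a clear positive association would support the thesis claim for the anterior cingulate region sampled in healthy adults. The study can proceed as designed.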